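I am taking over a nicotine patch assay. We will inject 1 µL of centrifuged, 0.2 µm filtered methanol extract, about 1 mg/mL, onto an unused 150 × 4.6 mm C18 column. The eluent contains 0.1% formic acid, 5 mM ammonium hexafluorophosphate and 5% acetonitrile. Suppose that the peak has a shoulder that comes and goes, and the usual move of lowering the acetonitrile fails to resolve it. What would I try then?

A clogged frit would be the popular guess, but it is improbable with an unused column and filtered extracts.

What stands out is that retention hangs on a thinly supplied counterion, while each sample brings in a pulse of strong solvent. That pairing can make one compound look like a shifting mixture, however well retained it is. I know of no established mechanism.

In my case, 1 µL of methanol against 5 mM hexafluorophosphate can deform nicotine's peak differently on each run, although it is less than a thousandth of the void volume. Lowering the acetonitrile leaves both in place. I could spend a week trying to separate a patch ingredient that isn't there.

My quickest test is to inject 0.5 µL, which should steady the peak. Because that also halves the load, I will compare standards in methanol and in mobile phase at equal mass and volume, to see whether solvent is responsible. For routine use I will return to 5% acetonitrile, raise the aqueous salt to 20 mM, and put extracts into mobile phase if practical. I will accept the method when six injections of the strongest extract overlay with matching widths and no changing shoulder.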